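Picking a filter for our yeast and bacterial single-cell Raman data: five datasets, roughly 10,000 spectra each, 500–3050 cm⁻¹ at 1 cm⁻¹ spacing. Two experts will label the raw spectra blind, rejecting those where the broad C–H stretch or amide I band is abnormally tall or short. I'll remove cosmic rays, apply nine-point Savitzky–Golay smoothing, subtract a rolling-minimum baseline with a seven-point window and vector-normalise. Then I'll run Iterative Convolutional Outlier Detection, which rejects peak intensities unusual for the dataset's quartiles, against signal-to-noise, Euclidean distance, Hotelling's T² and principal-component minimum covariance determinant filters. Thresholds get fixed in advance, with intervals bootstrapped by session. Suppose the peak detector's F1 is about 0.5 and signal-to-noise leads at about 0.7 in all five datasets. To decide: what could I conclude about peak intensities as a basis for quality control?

The peak detector responds to whatever height remains after preprocessing, whereas the experts judge height in the raw spectra. The comparison is informative only if that feature survives.

A seven-point rolling minimum at 1 cm⁻¹ spacing takes its baseline from within 3 cm⁻¹ of each point. Amide I is tens of wavenumbers wide and the C–H envelope is roughly 100 wide, so this baseline climbs up each band and subtracts nearly all of it. For a Gaussian band 40 cm⁻¹ wide, a rough calculation leaves under 2% of the height at the summit and about 10% on the steepest flanks. The C–H envelope retains even less. What remains is mostly local slope, narrow features such as phenylalanine, and noise. The flank residue still scales with band height, but it now competes with noise that has been reduced far less. Nine-point smoothing does comparatively little harm.

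Vector normalisation then rescales this residue and removes overall brightness, so a spectrum rejected for uniformly tall or short bands loses that distinction too. Signal-to-noise can still track the labels, because weak spectra remain relatively noisy after scaling.

Consequently, an F1 near 0.5 against 0.7 could appear whether peak intensities were an excellent criterion or a poor one. Agreement across five datasets cannot separate these possibilities, because all five pass through the same subtraction.

The result would show only that signal-to-noise performs better after this particular preprocessing. It would not count against peak intensities for quality control, since the relevant heights were largely removed before testing. The comparison should be rerun with a baseline much broader than the bands, such as a stiff asymmetric least-squares fit or a rolling window of several hundred wavenumbers. Overlays of raw and corrected spectra should confirm that both bands survive, and heights should be tested before and after normalisation, with thresholds fixed afresh. The ranking could then change.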